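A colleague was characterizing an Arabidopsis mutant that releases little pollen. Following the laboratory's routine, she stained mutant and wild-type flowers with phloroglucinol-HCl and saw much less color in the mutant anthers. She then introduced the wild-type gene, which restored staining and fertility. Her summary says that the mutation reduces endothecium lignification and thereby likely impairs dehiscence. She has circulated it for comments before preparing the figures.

The work ties both traits to the gene, but it does not connect them to each other. A gene with two independent effects would give the same complementation result. Nor does the stain establish a loss of lignin, since it depends largely on coniferaldehyde residues. Almost unstained anthers can retain lignin autofluorescence and open on time, shedding little because their pollen has died. The evidence for that outcome is narrow and gives no frequency, but her data cannot exclude it.

For now, the summary should read: "Reduced staining suggests altered lignin content or composition. The cause of low pollen release is undetermined."

To go further, she should compare at least three biological replicates with wild type, giving priority to the first two steps.

1. Follow opening in toluidine blue sections from anther stage 11 through 13. The septum normally opens by 12 and the stomium by 13. Watch for pollen that is present early and then disappears.
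2. Inspect undisrupted anthers with Alexander stain, which colors cytoplasm purple and leaves aborted walls green. Collected pollen cannot reveal whether the rest is trapped or missing.
3. Test whether the remaining grains germinate in vitro and show the usual three nuclei with DAPI.
4. View cleared anthers by confocal microscopy at constant settings, exciting at 405 nm and detecting at 420–530 nm. If endothecium fluorescence falls along with the stain, reduced deposition is supported. If it persists, altered composition is suggested, pending chemical analysis.
5. Apply wild-type pollen to mutant pistils, where a lack of seed exposes an added female defect. Then cross heterozygotes and wild type both ways, looking for the drop below 50% heterozygous progeny that marks a gametophytic effect.

She can restore the dehiscence claim if anthers keep their pollen by opening late or never. If they open normally and contain collapsed grains, she should report pollen abortion and describe the staining separately.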